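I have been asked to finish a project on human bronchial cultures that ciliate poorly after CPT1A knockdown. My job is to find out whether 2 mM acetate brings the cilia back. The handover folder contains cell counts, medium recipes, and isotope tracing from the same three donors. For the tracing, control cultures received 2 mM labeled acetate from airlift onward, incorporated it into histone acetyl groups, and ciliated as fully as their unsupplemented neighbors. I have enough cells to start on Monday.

What could make this add-back unreadable? If acetate itself stopped differentiation, as it can in airway cultures at 5 mM, its harm could cancel any benefit. But the tracing cultures already answer that question. These donors tolerate my dose over my treatment window, and the acetate reaches the pool used for histone acetylation. I can proceed with a normal rescue at 2 mM.

I will grow control and knockdown cells with and without acetate for each donor, match sodium and pH, and save a day 0 sample. Using mean log expression of ciliated cell markers, I will calculate (B − I)/(V − I), where V is control, I is knockdown, and B is knockdown with acetate. Cilia staining will show whether mature cells follow the transcripts.

Recovery would support an acetyl-CoA shortage. No recovery, with the pool replenished in knockdown cells, would count against a cytosolic shortage while leaving the mitochondrial question open.

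Other labs have had mixed experiences with acetate, so anyone reusing these notes with new donors should check tolerance again.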